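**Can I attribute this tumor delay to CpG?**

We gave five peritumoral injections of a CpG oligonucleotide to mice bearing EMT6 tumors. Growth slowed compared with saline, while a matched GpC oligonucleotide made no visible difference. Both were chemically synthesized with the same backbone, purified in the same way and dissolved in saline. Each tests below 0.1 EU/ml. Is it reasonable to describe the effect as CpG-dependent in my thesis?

Yes, that is the appropriate reading of your controls.

The time to hesitate is when the injected DNA is plasmid isolated from bacteria. Even after an endotoxin-free kit and a negative Limulus test, such preparations may contain bacterial immunostimulants that slow tumors. In that setting you would repurify with Triton X-114 before crediting the motifs.

Your oligonucleotides were made chemically, so they were never in contact with a lysate, and there is no reason to add a detergent cleanup. Your GpC control also shares their chemistry and handling, which leaves the motif as the relevant difference.

Go ahead with the ordinary analysis. Compare the CpG and GpC growth curves with a model that handles repeated measurements, such as a mixed model of log tumor volume. Report the difference in growth rate with its confidence interval, and show saline as the baseline. If that comparison supports what you see, call the delay CpG-dependent. To claim that it is also TLR9-dependent, you would need a receptor test, such as treatment of TLR9-deficient mice.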